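A frozen aliquot of dendrotoxin, a potassium channel blocker, may weaken within weeks. The evidence is thin and the cause unknown, but weak stock applied to a brain slice makes the channels seem irrelevant to firing.

Worms warmed in detergent and protease give a normal yield of RNA, but in fragments, probably because nucleases keep working during slow lysis. The damage can pass for variation between animals.

The mechanisms may differ, but in both a change in the tube is mistaken for biology.

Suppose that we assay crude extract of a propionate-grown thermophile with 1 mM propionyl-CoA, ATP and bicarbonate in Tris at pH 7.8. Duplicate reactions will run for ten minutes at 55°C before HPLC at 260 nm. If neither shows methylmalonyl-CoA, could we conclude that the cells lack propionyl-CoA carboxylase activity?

That inference assumes that a molecule lasts until it is needed. Where it decays, the original is undercounted and its remains collect unnoticed. A blank trace could mislead as the unresponsive slice does, with the damage done, as in the worms, during a warm incubation. We cannot denature everything at the outset, however, because the carboxylase has to work.

In hot crude extract, methylmalonyl-CoA can hydrolyze too quickly to accumulate, even with no downstream metabolism. Before reporting absence, seek its free acid, which is invisible at 260 nm.

1. Repeat with 40 mM [¹³C]bicarbonate, stopping at 0, 5 and 10 minutes. Include controls lacking ATP or propionyl-CoA.
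2. Dry under nitrogen, avoiding hot acid.
3. Heat in equal volumes of MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C.
4. Run GC-MS, distinguishing methylmalonate from succinate with retention standards.
5. Correct m/z 290 for natural isotopes, and look for [¹³C]methylmalonate rising only in complete reactions.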